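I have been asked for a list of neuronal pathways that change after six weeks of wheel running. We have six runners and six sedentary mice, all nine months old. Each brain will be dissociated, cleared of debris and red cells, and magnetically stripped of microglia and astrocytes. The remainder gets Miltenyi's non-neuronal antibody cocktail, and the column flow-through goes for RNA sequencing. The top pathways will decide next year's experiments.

My pathway list depends on what is in that flow-through, which collects every poorly labeled cell. The cocktail can deliver 90% purity or better, but it can also miss endothelium and oligodendrocytes. If runners carry over more vessel cells, I could report angiogenesis as a neuronal response.

So I will start with spare mice and run RT-qPCR for Pecam1, Cldn5 and Olig2 against Map2 and Tubb3. If endothelium remains, I will add 10 µL of CD31 MicroBeads with the 20 µL of anti-biotin beads and incubate for 12 minutes at 2–8°C before the column. If oligodendrocytes remain, I will try anti-O4 depletion ahead of the cocktail.

Laboratories get mixed results, and support for the CD31 step is thin, so I will process a split suspension with and without it. Ct(Cldn5) − Ct(Map2) should rise if it helps.

I also need to measure recovery, which could be tens of thousands of cells or hundreds of thousands. With less than about 100 ng of RNA, all twelve samples get the same low-input library preparation.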